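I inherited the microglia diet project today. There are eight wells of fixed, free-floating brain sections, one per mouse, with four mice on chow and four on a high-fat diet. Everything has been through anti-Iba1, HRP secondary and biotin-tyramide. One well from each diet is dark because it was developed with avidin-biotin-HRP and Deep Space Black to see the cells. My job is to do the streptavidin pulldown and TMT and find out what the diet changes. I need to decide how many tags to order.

My first instinct is to skip the dark wells, assuming their biotin is masked. But that sacrifices a quarter of my mice, and this stain appears compatible with capture after hot SDS, probably because the avidin denatures. I'll order tags for all eight, sonicate each separately in buffer containing 4% SDS, and heat for an hour at 99 °C before diluting for the beads. Small effects on individual proteins haven't been ruled out, so I'll compare each dark sample with its pale groupmates by clustering and raw signal. Only a consistent shift would justify adjustment or exclusion.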